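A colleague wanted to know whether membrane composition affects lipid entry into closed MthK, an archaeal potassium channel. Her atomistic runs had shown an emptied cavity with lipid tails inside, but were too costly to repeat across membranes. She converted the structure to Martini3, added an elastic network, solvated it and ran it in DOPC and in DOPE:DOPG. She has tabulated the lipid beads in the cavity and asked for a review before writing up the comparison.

The water in a coarse-grained pore can govern both how much lipid enters and whether composition matters. An elastic network may keep a cavity wet even though it empties atomistically, so her table could describe the wrong state.

She should count cavity water first, then compare both membranes wet and dry. To dry the cavity in GROMACS, she should remove its water and give all water beads a spherical flat-bottomed restraint with a negative radius, setting their reference coordinates to the cavity centre. Short runs will show which radius and force constant empty the cavity alone. Backbone restraints of about 1 kJ/mol/nm², used in both conditions, should keep the protein aligned with the sphere.

After tens of microseconds, preferably across independent builds, she should count headgroups and tails separately and multiply by four for comparison with her atomistic heavy atoms. Each condition needs its own composition difference, because one seen in water may vanish without it. Experience with this approach comes only from BK, so her own counts must establish how MthK behaves.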